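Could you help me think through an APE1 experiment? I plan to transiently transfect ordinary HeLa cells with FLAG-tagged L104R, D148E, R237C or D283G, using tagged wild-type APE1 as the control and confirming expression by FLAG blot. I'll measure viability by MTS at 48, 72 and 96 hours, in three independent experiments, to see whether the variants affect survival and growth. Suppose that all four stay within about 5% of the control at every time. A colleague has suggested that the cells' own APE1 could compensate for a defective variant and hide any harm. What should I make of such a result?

I start with what each transfected cell contains: a tagged variant on top of a full supply of normal APE1. HeLa cells have a lot of this enzyme, and it works as a monomer, so a weak variant has no obligatory partner to poison. For compensation to hide a defect, the endogenous protein need only handle the everyday load of abasic sites and its other essential duties. It already does that in untransfected cells, so I would expect even an inactive variant to leave growth close to normal. The FLAG blot shows that the variant is present, but not that the cells depend on it.

Could a variant cause harm anyway, by occupying abasic sites and excluding the normal enzyme? That would require tight binding with very poor cutting, or enough excess protein to compete effectively. I have no reason to assume that for these four, and partial loss of activity would probably pass unnoticed without added DNA damage.

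I also wonder about untransfected cells, since MTS averages the whole well. If roughly half the cells express the construct, a 10% loss among them becomes about 5% overall, and plasmid dilution weakens the test further by 96 hours. That could hide mild toxicity, though probably not severe toxicity.

So I think your colleague is right. The result would show that these variants cause no detectable change in MTS signal, relative to added wild type, in unstressed cells that retain their own APE1. It would not show that they function normally or can support survival. To test that, I would deplete endogenous APE1 and express knockdown-resistant variants at near-normal levels, alongside wild-type rescue, empty vector and a catalytically inactive control. After confirming that depletion causes a defect which wild type rescues, I would compare growth and colony formation with and without methyl methanesulfonate.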